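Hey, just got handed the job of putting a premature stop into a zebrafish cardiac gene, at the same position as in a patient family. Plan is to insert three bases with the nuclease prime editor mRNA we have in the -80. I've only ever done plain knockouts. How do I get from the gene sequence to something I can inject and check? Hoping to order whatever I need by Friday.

Align the human and zebrafish proteins to find the matching residue, checking for a duplicate gene. Use CRISPOR to pick a guide cutting as close to that codon as possible, then PrimeDesign to draft the extension. Start with a primer-binding site of about 10 bases and a template carrying your stop plus about 13 bases of homology. Keep that arm even though the nuclease can work without it, because end joining alone tends to give far fewer exact insertions. Check that the stop is in frame and disrupts the PAM or seed.

By Friday, order two end-protected synthetic pegRNAs and primers for a roughly 200-bp amplicon. Check the stored mRNA on a gel.

Inject 1 nl at the one-cell stage, starting around 100 to 200 ng/µl each of mRNA and guide, and incubate at 32°C. At two days, deep-sequence ten embryos plus uninjected controls. A few percent exact reads justifies raising siblings. Expect plenty of indels, so judge heart phenotypes in sequence-confirmed offspring.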